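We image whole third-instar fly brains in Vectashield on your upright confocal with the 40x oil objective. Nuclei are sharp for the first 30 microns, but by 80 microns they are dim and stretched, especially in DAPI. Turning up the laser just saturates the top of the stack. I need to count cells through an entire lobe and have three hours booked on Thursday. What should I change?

The main problem is almost certainly refractive index mismatch. Vectashield is about 1.45 and oil is 1.52, so spherical aberration stretches and dims nuclei as you go deeper. DAPI suffers most because short wavelengths also scatter more.

For Thursday, borrow a glycerol or silicone objective if you can, use a #1.5 coverslip, and adjust the correction collar on nuclei halfway through the lobe. If you only have oil, mount fresh brains in ProLong Glass now and allow at least 48 to 60 hours to cure. For same-day mounting, step them gradually into 97% thiodiethanol, although this quenches GFP and ruins phalloidin staining. Use spacers, with the lobes just touching the coverslip.

On the microscope, turn on Z intensity compensation and set laser power at three or four depths, keeping nuclei just below saturation. This restores brightness but won't fix stretching. If you can restain, a far-red DNA dye such as TO-PRO-3, after RNase treatment, holds up better at depth.

Start with a 1 Airy unit pinhole, 0.25 micron pixels and 0.7 to 1 micron steps. Spend the first 20 minutes checking that the working distance covers the lobe and that the deepest nuclei are separable. As a fallback, bring some brains mounted between two coverslips, so you can image half from each side and join the stacks using shared landmarks.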